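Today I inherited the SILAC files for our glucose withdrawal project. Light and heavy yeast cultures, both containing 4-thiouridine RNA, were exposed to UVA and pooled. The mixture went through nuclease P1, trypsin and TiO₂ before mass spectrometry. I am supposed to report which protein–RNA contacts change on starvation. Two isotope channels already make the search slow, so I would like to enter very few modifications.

However short my list, it needs +385.9916 Da (4-thio-UMP − H₂S + HPO₃) beside +306.0253 Da. P1 chemistry suggests one phosphate per nucleotide, but the two-phosphate form can dominate after TiO₂, and isotope labels won't alter that. Without it I could lose my largest group of ratios. Its prevalence isn't widely established, so I'll tally both forms. I'll also request a lambda phosphatase aliquot, because a phosphopeptide with the lighter adduct has identical mass. If ordinary phosphopeptides drop and these matches stay, I can attribute the extra phosphate to the nucleotide.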